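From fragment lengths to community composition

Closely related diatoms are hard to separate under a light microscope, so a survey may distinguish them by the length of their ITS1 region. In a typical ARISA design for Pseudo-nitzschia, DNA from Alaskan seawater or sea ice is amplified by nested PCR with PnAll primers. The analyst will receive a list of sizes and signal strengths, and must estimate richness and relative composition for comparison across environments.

The tempting rule of one peak per species fails for these samples. Although called genus-specific, the primers also amplify Fragilariopsis oceanica, probably because its sequence matches them perfectly. Its common 190 bp peak adds a spurious species wherever it occurs. It also lowers every Pseudo-nitzschia proportion: if it supplies a quarter of the signal, each falls by a quarter, although ratios between true species are preserved.

Peaks must therefore be classified before they are counted. Calibrate sizes with sequenced products, work at 1 bp resolution and verify common peaks by sequencing. The confirmed Alaskan targets lie at 142, 147, 150/151 (a single species), 168, 178 and 180 bp. Attribute 190 bp to F. oceanica, and give remaining sizes no taxonomic name.

The calculation to try first is:

Richness = number of confirmed species detected.

Proportion = species signal ÷ total confirmed Pseudo-nitzschia signal.

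Run an all-peak version as well, to learn whether values and environmental trends are sensitive to the choice. As unassigned peaks may include genuine targets, state that the estimates cover confirmed species, and tabulate F. oceanica and unassigned signal separately as fractions of the whole.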